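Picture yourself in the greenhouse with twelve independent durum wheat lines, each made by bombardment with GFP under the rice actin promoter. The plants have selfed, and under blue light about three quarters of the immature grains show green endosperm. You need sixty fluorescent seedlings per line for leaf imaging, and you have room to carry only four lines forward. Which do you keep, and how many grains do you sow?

You can't choose yet, because you have looked only at endosperm. The embryo normally inherits the same inserts, but it need not express them, even from a constitutive promoter. Expect roughly nine glowing seedlings per ten glowing endosperms. Now, that average rests on narrow evidence, and it hides what matters most: many lines lose almost nothing, while a few lose everything. A perfect 3:1 in endosperm won't tell you which kind you have.

So test all twelve before discarding any. Isolate embryos 20 to 25 days after anthesis, including some from dark grains, and germinate them for a few days. Score each seedling alongside its own endosperm. Call the number positive in both tissues a, and the number positive only in endosperm b.

Keep the four lines with the highest a/(a+b). Divide sixty by that fraction to get the number of green grains to sow, and add a margin for chance and failed germination. Notice that if the fraction is zero, no amount of extra sowing will save you. Finally, pick your imaging plants by looking at their leaves.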